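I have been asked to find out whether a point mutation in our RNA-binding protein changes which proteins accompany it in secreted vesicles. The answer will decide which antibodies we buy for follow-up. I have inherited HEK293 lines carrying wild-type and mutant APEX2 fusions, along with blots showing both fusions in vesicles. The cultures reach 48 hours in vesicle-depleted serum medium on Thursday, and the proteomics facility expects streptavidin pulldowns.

My first instinct is to label the whole dishes and harvest afterwards. But that can biotinylate the cells and leave fusion-bearing vesicles essentially blank, probably because they are so dilute. I could end up comparing two background lists and calling the mutation harmless. Later concentration would not save them.

So I need pellets before I add any reagent. I will draw off the medium, clear it (300 × g for 10 minutes, then 2,000 × g for 20), ultrafilter about tenfold and precipitate with polymer. Each undisturbed, unlysed pellet gets 30 minutes in 500 µM biotin-phenol and one minute in 1 mM H2O2. I will quench and wash in 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA plus quenchers.

This has little validation across fusions, so each line must show a smear above its own no-peroxide pellet. Good cell labelling cannot tell me that. I will also compare fusion levels and submit unlabelled pellet pulldowns before choosing antibodies against any apparent differences.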